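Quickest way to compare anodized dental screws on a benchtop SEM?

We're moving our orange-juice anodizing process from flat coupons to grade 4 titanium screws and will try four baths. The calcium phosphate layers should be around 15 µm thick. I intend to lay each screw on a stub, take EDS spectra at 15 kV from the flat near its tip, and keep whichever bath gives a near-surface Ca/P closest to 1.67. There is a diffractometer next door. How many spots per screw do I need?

Best answer: Put that microscope time into polished cross-sections, since extra spots won't average away a systematic offset. On grade 4 titanium anodized in orange-juice baths, Ca/P measured from outside at 12 kV can exceed the section value by several tenths, even for thick layers. Your rule could throw out a mostly hydroxyapatite coating and favor one with none detectable. The effect isn't established at 15 kV, but I'd plan for it.

Get your exterior spectra and thin-film XRD first, because cutting destroys the screw. Mount in conductive epoxy, wet grind at 220 grit, and polish with 9 µm diamond followed by 0.02 µm colloidal silica. Run three line scans across the layer at 5,000–10,000×, taking three points per micrometer, and calculate atomic Ca/P for the outer 2 µm. Use one voltage for both views, preferably 12 kV, and report both numbers.

Any bath whose two views agree within scatter can be monitored uncut afterward. For this selection, rank all four on sections and let XRD decide which contain hydroxyapatite.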